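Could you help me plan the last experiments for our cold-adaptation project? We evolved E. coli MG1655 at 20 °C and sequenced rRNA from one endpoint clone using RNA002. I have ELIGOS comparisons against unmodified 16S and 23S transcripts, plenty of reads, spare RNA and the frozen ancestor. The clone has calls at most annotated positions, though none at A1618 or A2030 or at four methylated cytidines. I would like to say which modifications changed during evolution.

The usual approach is to subtract your calls from the 36 known sites and report the difference. That overstates losses, because wild type itself yields only about 31. Discarding every m6A result also fails, since the two sites behave differently. Here is what I would do.

1. Sequence the ancestor with identical preparation, basecalling and analysis. This matters most, because a missing call is informative only where the ancestor has one. Expect it to show m6A2030 but miss m6A1618, 16S m4Cm1402 and the m5C sites at 16S C967, 16S C1407 and 23S C1962. Other labs have had mixed results, so treat that expectation as provisional until you have checked it.

2. Begin with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, then tune both on the ancestor's known sites. The odds ratio divides the native error-to-correct ratio by that of the transcript.

3. Look about five nucleotides to each side of every site. The 16S m3U1498 signal, for instance, can sit five nucleotides upstream. Do not count such neighbours as new modifications.

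4. Mark uncalled sites as undetermined wherever the ancestor also lacks the call or coverage is poor. The rest are candidates. I expect this to leave A2030, suggesting reduced RlmJ methylation.

5. Compare each candidate's error rate across clone, ancestor and transcript. A clone resembling the transcript supports loss, one in between suggests partial modification, and one resembling the ancestor probably just missed the cutoff. These rates will not give you an exact percentage methylated.

6. If A2030 holds up, sequence rlmJ and its promoter. Test your spare RNA by SELECT or oligonucleotide mass spectrometry, ideally beside knockout and complemented controls. Complete loss should roughly halve m6A in purified 23S rRNA, although nucleoside analysis cannot identify the affected site.

Any claim about the undetermined positions will need another method, such as mass spectrometry.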